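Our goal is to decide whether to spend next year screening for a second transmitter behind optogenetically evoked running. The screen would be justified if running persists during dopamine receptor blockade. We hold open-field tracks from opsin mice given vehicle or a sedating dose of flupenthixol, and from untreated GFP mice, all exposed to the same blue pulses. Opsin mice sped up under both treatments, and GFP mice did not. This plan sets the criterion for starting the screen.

The decision will wait until GFP mice have also received flupenthixol and vehicle, with matched light and previous exposure. The drug might make light alone provoke movement, leaving no second transmitter to find. That possibility rests on limited evidence, but untreated controls cannot exclude it.

We will calculate light-on minus baseline distance per minute for each session. Screening will start only if this change in drugged opsin mice exceeds that in drugged GFP mice, with the difference's confidence interval above zero. A wide interval spanning zero leaves dependence unresolved and defers the screen.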